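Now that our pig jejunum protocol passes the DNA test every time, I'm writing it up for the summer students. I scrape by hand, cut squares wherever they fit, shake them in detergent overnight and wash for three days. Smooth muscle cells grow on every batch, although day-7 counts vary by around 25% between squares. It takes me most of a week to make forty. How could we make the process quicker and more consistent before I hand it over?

I'd process long strips, keep track of which face is which, and cut at the end. Loose squares flip in the shaker, and cells attach differently to the two faces, which could explain some of your 25%.

1. Collect one segment of jejunum, rinse it and freeze it in 10 to 15 cm lengths.
2. Open along the mesenteric border and scrape with a glass slide. Photograph the correct endpoint for the students, labeling the smooth and wrinkled regions that lie side by side.
3. Cut an asymmetric notch identifying the luminal face.
4. Keep your overnight detergent step, but fix the temperature, shaking speed and volume, starting around 20 to 40 mL per gram.
5. Try six hourly washes plus one overnight, since fresh changes clear detergent faster than long soaks.
6. Punch identical discs, avoiding lymphoid patches and vessel holes, and always seed the same face. Keep smooth and wrinkled discs separate, since endothelial cells can survive less well on wrinkled tissue. Your muscle cells may not mind, so compare counts before pooling.

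That should take about three days, with much less cutting. Before handing over, split one pig's tissue between the old and new washes and seed six discs per face from each, three smooth and three wrinkled. Compare DNA, day-7 counts and scatter. The DNA test won't reveal leftover detergent, so add a methylene blue assay if you use SDS, and restore a wash day if growth drops.

Finally, have a student run the draft unaided, and freeze a good batch as their reference.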